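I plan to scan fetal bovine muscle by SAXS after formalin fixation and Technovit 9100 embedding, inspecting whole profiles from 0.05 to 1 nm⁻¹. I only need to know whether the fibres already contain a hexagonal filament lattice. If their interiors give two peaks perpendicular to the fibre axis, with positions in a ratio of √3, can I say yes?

You're inferring living structure from processed tissue, and processing can compress or destroy fine order. That matters whenever a conclusion rests on absolute size or on a missing signal. Your resin can wipe out collagen's peaks, tough as collagen is, while the muscle peaks survive at roughly 1.4 times native q, even though ethanol alone removes them. Why is unknown.

But you're asking only whether a lattice exists. Shrinking it moves both peaks by the same factor, leaving their position ratio unchanged, and losing collagen peaks cannot supply a muscle pattern.

So yes. Run the scan as planned, index that pair as (1,0) and (1,1), and report that the fibres contain a hexagonal lattice.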